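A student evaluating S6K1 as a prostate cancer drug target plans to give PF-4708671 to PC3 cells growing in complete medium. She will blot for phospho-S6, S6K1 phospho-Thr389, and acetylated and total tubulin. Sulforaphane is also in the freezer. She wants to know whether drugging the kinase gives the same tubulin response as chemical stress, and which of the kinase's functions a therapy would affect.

Two treatments can both lower phospho-S6 and still drive tubulin acetylation in opposite directions. The following questions apply that fact.

**1. What should she expect from the drug, and does it amount to stress?**

In unstressed PC3 cells, PF-4708671 reduces phospho-S6, increases phospho-Thr389, and reduces acetylated tubulin with dose and time. She should judge inhibition by phospho-S6, since the Thr389 increase is no sign of failure. Sulforaphane in mouse embryonic fibroblasts shares the reduction in phospho-S6, but phospho-Thr389 goes down and acetylation goes up. Showing that the kinase is inhibited therefore does not show that stress has been reproduced.

**2. How should she arrange the experiment?**

She should try sulforaphane itself first to learn what this stress does in her cells. She should then treat sister cultures with sulforaphane or the drug, each with a control matched for vehicle and duration. For the drug, 10 µM for 3 hours is a starting point to adjust. After blotting, she should check phospho-S6, divide acetylated tubulin by total tubulin, and compare each treatment with its own control. If phospho-S6 drops in both arms while acetylation diverges, the drug does not mimic sulforaphane.

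**3. Is this sure to tell her what she wants to know about the target?**

It will answer part of her question. She can rely on the drug to suppress S6K1 activity, and a divergence would rule out mimicry. The comparison will not identify the function responsible, because the drug changes the kinase's activity and phosphorylation together. It might deplete a dephosphorylated form that supports acetylation without catalysis, but lost catalysis or an off-target effect could also explain the fall. S6K1 knockdown lowers acetylation in PC3 cells too, yet both interventions could disrupt a non-catalytic function. She should run the comparison and write her target assessment without claiming that the drug removes catalysis alone.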